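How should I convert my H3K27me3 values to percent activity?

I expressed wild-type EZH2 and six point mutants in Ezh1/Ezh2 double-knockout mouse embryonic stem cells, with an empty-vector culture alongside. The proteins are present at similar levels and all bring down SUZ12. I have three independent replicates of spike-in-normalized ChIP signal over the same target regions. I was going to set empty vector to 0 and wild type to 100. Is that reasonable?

**Best answer**

Yes, go ahead. Work out 100 × (mutant − empty vector)/(wild type − empty vector) within each replicate, then show the three values with their mean.

An empty-vector baseline becomes a concern when the cells retain a paralog that can compensate. With only EZH2 knocked out, EZH1 protein can climb, then drop once active or inactive EZH2 is put back. The unrescued culture may then have more background methylation than the rescued ones, so subtracting it underrates the mutants. In that setting you would take zero from a catalytically dead rescue.

Your cells lack Ezh1 as well. There is no EZH1 to rise in the empty-vector culture or fall on rescue, so that difference in background cannot arise. Empty vector gives you the assay's floor, and you don't need to repeat the experiment with a dead construct to define it.

You have already covered expression and assembly. When writing up, describe the scores as H3K27me3 restored in cells. A mutant near zero could have trouble contacting nucleosomes while its active site remains functional.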